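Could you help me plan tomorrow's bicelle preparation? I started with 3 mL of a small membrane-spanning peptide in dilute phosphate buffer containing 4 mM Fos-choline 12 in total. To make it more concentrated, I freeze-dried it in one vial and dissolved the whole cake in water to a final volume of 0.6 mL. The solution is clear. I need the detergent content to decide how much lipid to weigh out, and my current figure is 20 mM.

A figure like yours arises from two things: how far the volume fell and how much detergent left with the water. In spin concentrators, that loss varies with the device and starting concentration, and micelle mass versus cutoff is no guide. Fos-choline 12 can wash almost entirely through 50 kDa polyethersulfone along with the buffer.

Freeze-drying involves no filtrate, and this detergent does not sublime with the ice. Since you redissolved everything, keep your calculation: 4 mM × 3/0.6 = 20 mM. Weigh your lipid against 12 µmol of total detergent.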